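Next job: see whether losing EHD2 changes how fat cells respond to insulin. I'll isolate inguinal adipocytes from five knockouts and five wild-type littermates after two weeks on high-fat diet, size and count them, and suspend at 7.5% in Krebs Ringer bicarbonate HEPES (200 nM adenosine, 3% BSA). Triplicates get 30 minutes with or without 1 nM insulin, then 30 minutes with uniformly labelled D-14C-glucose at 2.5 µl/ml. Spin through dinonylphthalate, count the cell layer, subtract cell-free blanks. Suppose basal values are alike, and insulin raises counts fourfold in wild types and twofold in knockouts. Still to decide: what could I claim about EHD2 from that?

This assay was developed for isolated rodent adipocytes, and it relies on the cells floating through the oil and on transport limiting how much label they accumulate. Your cells should meet the first condition, since lipid-filled adipocytes of either genotype are lighter than dinonylphthalate, while the buffer is denser.

The second deserves thought because D-glucose is metabolised, with some carbon retained in lipid and some lost as carbon dioxide or lactate. However, your buffer lists no unlabelled glucose, and typical tracer stocks would give roughly micromolar concentrations. Hexokinase then has ample spare capacity, and metabolism mainly serves to trap what enters. For retention alone to explain your result, knockouts would have to keep half as much of their incoming label as wild types, and do so only with insulin. That is unlikely at such a low glucose load.

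Cell size could also matter, because a 7.5% suspension contains fewer cells when they are larger. But cell number cancels in each preparation's fold response, and your sizing and counting let you confirm that basal uptake is also alike per cell. A marked size difference could be part of how the deletion acts, but wouldn't make the smaller response an artefact.

You could claim that losing EHD2 blunts insulin-stimulated glucose uptake in inguinal adipocytes from mice fed a high-fat diet for two weeks, with basal uptake preserved. At 1 nM insulin, stimulated uptake is about half that of wild types, and the increment above basal is about one third. The result leaves open whether the defect lies in signalling, GLUT4 abundance or trafficking, and whether EHD2 acts directly. An insulin dose-response curve, phospho-Akt, and total and surface GLUT4 would be the natural next steps, but the uptake claim stands on the experiment as planned.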